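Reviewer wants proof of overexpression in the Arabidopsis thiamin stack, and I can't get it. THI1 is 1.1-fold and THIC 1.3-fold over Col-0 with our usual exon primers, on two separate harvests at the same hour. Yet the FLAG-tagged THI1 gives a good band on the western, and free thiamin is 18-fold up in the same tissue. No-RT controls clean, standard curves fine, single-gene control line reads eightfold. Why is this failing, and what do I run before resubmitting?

Most likely the qPCR is working, and a fall in native transcripts is hiding the transgenes. The FLAG band shows that transgenic THI1 is made, and the thiamin points to an active stack. The possibilities, in order, are these.

1. Your primers count both sources, and the native copies are turned down. Thiamin diphosphate lowers native THIC through its 3' UTR riboswitch, and THI1 can fall too, though it has no riboswitch and the mechanism is unknown. Single-gene lines gain little vitamin, which would explain why your control still reads high. Confirm the drop before claiming it.
2. The stack uses codon-optimised coding sequences, or a primer sits in a UTR exon that it lacks. Align both primer pairs against the sequenced stack plasmid, then test them on equal copy numbers of the stack and single-gene plasmids. Either fault needs new primers.

For resubmission, run transgene-specific RT-qPCR for each gene, using the FLAG junction or transcribed terminator sequence, alongside native-specific UTR assays. Your existing RNA will do if you have three biological replicates. Keep the no-RT controls, since intronless transgenes amplify from genomic DNA.

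Report transgene levels relative to reference genes, because fold over Col-0 is meaningless for a sequence it lacks. Don't subtract them from your totals, as the scales differ. Plasmid standards or digital PCR will let you compare native and transgenic copies directly. Report thiamin, its two phosphates and their sum too, since free thiamin is normally a small fraction of total B1.

FLAG proves expression but not excess, so describe the lines as expressing the transgenes. If the reviewer insists on excess, blot with antibodies against the native proteins or use targeted proteomics.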